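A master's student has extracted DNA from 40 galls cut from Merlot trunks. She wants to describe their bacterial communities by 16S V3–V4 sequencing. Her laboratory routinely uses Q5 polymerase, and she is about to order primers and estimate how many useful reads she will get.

**1. Which reverse primer should she choose?**
Standard primers mostly yield chloroplast reads. One ending in a single 3′ mismatch to chloroplast can nearly remove them without blockers.

**2. Why does Q5 affect her order?**
Its proofreading will probably erase the mismatch and restore chloroplast amplification. She should request a phosphorothioate bond between the last two bases now, or switch to non-proofreading Taq.

**3. What yield can she assume?**
She should assume none yet, because laboratories report mixed outcomes. Once a pilot against standard primers confirms suppression, she can provisionally expect 30–90% bacteria, with mitochondria supplying most other reads.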